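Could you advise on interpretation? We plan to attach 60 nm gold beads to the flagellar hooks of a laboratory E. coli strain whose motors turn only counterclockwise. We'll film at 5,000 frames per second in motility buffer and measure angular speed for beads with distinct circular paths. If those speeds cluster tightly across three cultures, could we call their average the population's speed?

Your beads must give a readable pattern to be counted. When readability depends on the kind of individual, every replicate omits the same kind. In Listeria typing, requiring DNA fingerprints from two enzymes erases whole strains that give none with one enzyme, possibly because of methylation.

Your missing group would be motors whose beads trace smudges. In F1-ATPase assays these can be most of the rotors, and keeping only circles can lower Vmax by around 20% while Km and the fit seem fine. For flagella, a low bias is only a suspicion, but agreement between cultures wouldn't exclude it.

To find out, take the spectrum of x + iy for every single bead. Select those with excess power in the motor's direction, setting the threshold against de-energized cells. Read speed from the forward-minus-reverse peak, since noisy angle traces miss revolutions. Check that both estimators agree on clean circles, then compare spectral speeds between circles and the remaining rotors. If they differ, report the spectral mean of all accepted rotors.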